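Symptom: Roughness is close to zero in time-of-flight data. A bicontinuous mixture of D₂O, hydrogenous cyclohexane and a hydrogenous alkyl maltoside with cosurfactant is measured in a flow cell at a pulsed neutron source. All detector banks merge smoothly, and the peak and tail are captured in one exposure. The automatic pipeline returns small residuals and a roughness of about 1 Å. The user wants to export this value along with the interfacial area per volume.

The pipeline's standard fit, I = Kq⁻⁴exp(−q²t²), treats the interface as one blurred step. Hydrated sugar headgroups probably add film-like scattering that offsets the damping, lowering roughness t and raising area S/V despite small residuals. This arises in the sample, so a pulsed source offers no protection.

Constrain the incoherent background independently, subtract it and refit. Then plot q⁴exp(q²t²)I against q. Require a plateau beyond the peak, and do not trim away a shoulder or rise that persists under reasonable changes in background and t.

Next, obtain the period d and correlation length ξ from a Teubner–Strey peak fit. Calculate S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq and φ is the oil share of the oil-plus-water volume. The quantity (d/2)(S/V)/[φ(1−φ)] should be about 6–7, and higher values suggest an inflated area.

If a plateau exists, export both values marked as apparent, without claiming a sharp interface. Otherwise, export d and ξ, withhold t, and omit or flag S/V. The proposed cause remains unproven, but contrast variation can probe it.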